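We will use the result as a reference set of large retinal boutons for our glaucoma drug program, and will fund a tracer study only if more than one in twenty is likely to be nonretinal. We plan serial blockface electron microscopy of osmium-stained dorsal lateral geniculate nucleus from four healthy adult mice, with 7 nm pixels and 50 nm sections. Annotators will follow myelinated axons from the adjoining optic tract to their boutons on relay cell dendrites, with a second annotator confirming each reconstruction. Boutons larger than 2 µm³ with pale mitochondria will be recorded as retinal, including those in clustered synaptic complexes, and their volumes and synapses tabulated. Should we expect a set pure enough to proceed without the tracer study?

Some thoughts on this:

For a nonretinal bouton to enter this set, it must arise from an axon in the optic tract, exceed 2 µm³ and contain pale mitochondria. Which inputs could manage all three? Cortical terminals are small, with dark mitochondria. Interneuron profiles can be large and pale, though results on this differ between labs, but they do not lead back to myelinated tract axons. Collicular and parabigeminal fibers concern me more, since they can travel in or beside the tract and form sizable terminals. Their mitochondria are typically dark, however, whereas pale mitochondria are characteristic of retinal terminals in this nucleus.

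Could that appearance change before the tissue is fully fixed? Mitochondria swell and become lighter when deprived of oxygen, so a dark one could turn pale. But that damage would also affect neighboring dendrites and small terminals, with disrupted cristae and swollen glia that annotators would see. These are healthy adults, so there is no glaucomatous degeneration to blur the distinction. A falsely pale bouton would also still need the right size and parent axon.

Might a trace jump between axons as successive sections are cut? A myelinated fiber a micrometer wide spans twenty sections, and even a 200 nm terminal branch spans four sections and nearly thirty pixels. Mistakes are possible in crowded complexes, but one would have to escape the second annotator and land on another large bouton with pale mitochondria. Would such a slip be harmless? Not necessarily, because these complexes are where large, pale interneuron terminals lie beside retinal ones, and appearance would not expose the exchange. Purity therefore rests on the tracing itself.

How often would tracing have to fail? To breach the limit by this route, more than one reconstruction in twenty would have to cross a membrane into an interneuron process and then be confirmed by a second person. Both annotators would also have to overlook that the process leads away to a dendrite. With even thin branches visible over several sections, that rate seems implausible. A difficult branch that is simply abandoned costs a bouton without admitting an impostor.

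Yes, I expect the set to be well over 95 percent retinal. My confidence is high because every bouton must be connected to a myelinated optic tract axon, which an interneuron's dendritic terminal never is. Proceed as planned without funding the tracer study.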